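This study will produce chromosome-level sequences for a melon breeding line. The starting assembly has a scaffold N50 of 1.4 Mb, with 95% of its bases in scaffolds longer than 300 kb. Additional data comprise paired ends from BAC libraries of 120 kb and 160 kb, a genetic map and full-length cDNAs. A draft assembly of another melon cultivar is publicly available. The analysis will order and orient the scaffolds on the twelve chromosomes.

Scaffolds will be linked directly with the BAC pairs. Such pairs become unreliable when inserts are several times longer than the scaffolds, because they skip neighbors and create interleaved chains. That situation calls for prior bridging with a relative's assembly or fosmid ends. Here, nearly all sequence lies in scaffolds longer than either insert, so a pair that connects two scaffolds will ordinarily connect adjacent ones. No bridging is needed, and the other cultivar's draft will not be used for joining.

We will retain uniquely aligned ends and apply the 120 kb library before the 160 kb library. Each join will require at least two independent clones that agree in orientation and spacing. The resulting super-scaffolds will be anchored to the genetic map.

For quality control, total span will be compared with the genome size estimated from the starting scaffolds plus unassembled reads. We will plot genetic against physical marker positions and inspect conflicts. We will also report the fraction of cDNAs aligning intact to mapped sequence and the gene content of unplaced scaffolds.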